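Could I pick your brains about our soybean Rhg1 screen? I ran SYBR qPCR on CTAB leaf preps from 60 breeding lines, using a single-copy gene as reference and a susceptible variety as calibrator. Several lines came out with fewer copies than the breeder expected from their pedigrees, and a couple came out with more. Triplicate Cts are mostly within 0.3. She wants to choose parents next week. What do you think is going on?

My best bet is that variable CTAB prep quality is shifting target and reference amplification unequally. Tight triplicates won't reveal that, and even a 0.3-cycle error changes the estimate by about 23%, enough to turn ten copies into eight.

- Test for inhibition first. Run the surprising lines, a few well-behaved ones and the calibrator at fivefold and 25-fold dilutions. If copy estimates shift, use more dilute DNA or clean it up.
- Check efficiency and calibration. Both assays should be about 90 to 110% efficient, closely matched, and give single melt peaks. A one-copy calibrator alone can't reveal errors at the high end, so include Williams 82 (one copy), Peking (three) and PI 88788 (about nine). Check that neither primer pair amplifies a homoeologue.
- Some differences may be real. Lines can still be segregating, so a one-copy/nine-copy heterozygote reads as five. Seed mix-ups and changes in repeat number also happen. Test six to eight individual plants from each line that stays discrepant.

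Do the dilutions and controls now, then re-extract her likely parents and confirm by digital PCR on digested DNA if available. Otherwise, give her low, medium and high classes. Add Rhg1 haplotype and Rhg4 markers if you can, because Peking-type lines can be resistant with only three copies and shouldn't be discarded on number alone.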